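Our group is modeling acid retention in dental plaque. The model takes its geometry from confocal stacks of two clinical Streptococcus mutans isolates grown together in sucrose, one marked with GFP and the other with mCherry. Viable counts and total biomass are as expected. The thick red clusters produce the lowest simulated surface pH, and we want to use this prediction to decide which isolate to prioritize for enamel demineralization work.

Diffusion time scales with thickness squared, so doubling cluster thickness roughly quadruples acid escape time. Your ranking thus depends on shape, which counts and biomass cannot validate. Shape, in turn, may depend on the mCherry construct, which can aggregate one isolate but not another, although evidence is limited.

It follows that you need each isolate with each reporter. Image these four individually against their unlabeled parents, all counterstained alike. Select a green and red pair that preserves parental structure, then rerun the model on stacks of that mixture.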